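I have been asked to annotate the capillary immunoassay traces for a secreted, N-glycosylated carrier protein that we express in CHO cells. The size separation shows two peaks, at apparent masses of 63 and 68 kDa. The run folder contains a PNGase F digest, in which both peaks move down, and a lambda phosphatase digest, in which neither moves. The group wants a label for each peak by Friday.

Before I label anything, I need a trace of material that has received both enzymes. This instrument measures migration in SDS, as a gel does, so glycans could conceal a small phosphate shift here too. Glycans or folding could also have kept the phosphatase from its sites, however well it works on a control.

I will denature one sample, add nonionic detergent to counter the SDS, and prepare mock, phosphatase, PNGase F, and double digests. PNGase F goes first, followed by phosphatase and manganese. Buffers and incubations must match and suit the capillaries, with protease inhibitors present and phosphatase inhibitors absent.

The overlay that matters is PNGase F against the double digest. If two peaks become one with roughly their summed area, and inactivated phosphatase leaves them apart, I will write "probable phosphorylation variants." If both survive complete digestion, I will consider cleavage, O-glycans, or another start site, while allowing for resistant phosphate.

Evidence for this hidden shift is limited and comes from gels, so I will check any merger on a conventional blot.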